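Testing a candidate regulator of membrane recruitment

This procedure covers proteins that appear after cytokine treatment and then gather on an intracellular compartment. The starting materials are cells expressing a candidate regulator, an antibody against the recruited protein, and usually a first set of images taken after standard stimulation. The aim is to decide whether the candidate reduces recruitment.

1. Measure target abundance and loading in control cells from zero cytokine up to the standard dose, covering at least a thousandfold dilution range. Standard stimulation may supply more target than a regulator can handle.
2. Select the lowest reliably measurable dose, another on the rising slope, and the standard dose. This choice matters most, since inhibition may show only near threshold. Evidence for that is narrow, so locate the window for each system.
3. At each dose, run active regulator, inactive mutant and empty vector. Confirm similar target expression, since less protein could mimic poorer recruitment.
4. Identify 20–40 compartments per condition with an independent marker, to avoid favouring bright ones.
5. Record background-subtracted intensities at constant, unsaturated exposure. Show their distribution beside the positive fraction, which can stay flat despite heavy protein loss.
6. Calculate 1 − (mean active intensity / mean control intensity) per dose and experiment. Take confidence intervals across experiments, as these are the independent replicates.

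Accept a negative when intensity is unchanged over the whole responsive range.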